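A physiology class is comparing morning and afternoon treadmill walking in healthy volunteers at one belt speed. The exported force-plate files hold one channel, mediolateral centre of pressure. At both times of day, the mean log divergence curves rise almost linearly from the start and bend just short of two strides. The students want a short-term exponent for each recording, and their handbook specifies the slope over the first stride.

Begin with two nearly identical embedded states from different gait cycles, a distance d(0) apart. While their separation grows roughly exponentially, d(t) ≈ d(0)exp(λt). Taking natural logarithms and averaging over pairs gives y(t) ≈ y(0) + λt.

Walking is bounded, so separation eventually stops growing and y bends at some time T. A line fitted from zero to W estimates λ provided that W is below T and the curve is approximately straight there.

A shared W becomes misleading when T differs among the curves. Vertical force bends at around 0.5–0.75 stride, for example, while mediolateral centre of pressure needs about 1.5–2 strides and anteroposterior needs more. For such a mixture, fitting between 10% and 90% of each rise is a practical option.

The class, however, has one channel, with a straight rise and a similar T in both sessions. W = 1 stride covers the same part of every curve and excludes the plateau. The handbook's method is therefore right. Fit y = a + λt by least squares over 0 ≤ t ≤ 1, report λ per stride, and compare each volunteer's morning and afternoon values.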